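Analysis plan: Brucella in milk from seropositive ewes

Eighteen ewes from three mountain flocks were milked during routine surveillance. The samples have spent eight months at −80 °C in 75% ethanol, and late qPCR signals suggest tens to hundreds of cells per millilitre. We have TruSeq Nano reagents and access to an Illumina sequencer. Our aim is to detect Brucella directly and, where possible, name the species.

Negative calls from total DNA would be unreliable, because sheep sequence will probably take over 95% of reads. Rejecting selective host lysis because of the ethanol would preserve that problem. Depletion can make a few tens of cells per millilitre detectable even after such storage.

1. Under approved containment, pellet 4 mL at 16,000 × g, remove the supernatant fully, and add 200 µL of PBS to resuspend.
2. Finish HostZERO depletion, then bead beat in a precooled mill at 50 Hz for 3 minutes.
3. Load a fixed 50 µL into library preparation for extracts below 2 ng/µL.
4. Screen with Kraken2 and confirm with BLAST.
5. With about 1,000 target reads, assign the species whose genome shows the fewest SNPs per covered base.

Losses relative to fresh milk are unknown. We will therefore first process paired depleted and undepleted aliquots, including clean milk and controls spiked before preservation, and proceed only if the target share rises well clear of background. Blanks for both kits will flag reagent contaminants such as Rhizobiaceae and Pseudomonadaceae.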